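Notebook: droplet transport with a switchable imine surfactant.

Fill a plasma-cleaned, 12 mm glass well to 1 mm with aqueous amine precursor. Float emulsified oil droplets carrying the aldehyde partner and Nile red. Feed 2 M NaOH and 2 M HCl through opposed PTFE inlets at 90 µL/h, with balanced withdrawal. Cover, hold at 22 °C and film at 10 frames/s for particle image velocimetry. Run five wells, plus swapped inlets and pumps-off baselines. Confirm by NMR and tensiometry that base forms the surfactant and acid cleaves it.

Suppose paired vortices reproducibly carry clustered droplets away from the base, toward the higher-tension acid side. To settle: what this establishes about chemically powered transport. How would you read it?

The film tells me where the droplets go, but they would ride any surface current, whatever drives it. Motion toward higher tension fits a Marangoni flow, and NMR and tensiometry would show that the imine can supply such a gradient. I still need to ask whether these feeds would move the droplets if no imine formed.

Pumping alone seems unlikely to explain it. The well holds roughly 110 µL, and 90 µL/h through that cross-section gives speeds of only a few micrometres per second away from the inlets. Reversal on swapping the feeds would also argue against tilt or a lopsided well. The cover and pumps-off baseline largely deal with drafts and evaporation.

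Buoyancy is harder to dismiss. The base is roughly 8% denser than water and the acid roughly 3%, enough to drive appreciable circulation even in a 1 mm layer. In the simplest picture, the denser base spreads along the floor and the surface returns toward it, opposite to the observed motion, which favours the surfactant explanation. However, two sinking feeds, a salty mixing zone and neutralization heat make that prediction insecure. The amine precursor may also be more surface-active when deprotonated, giving a tension gradient in the observed direction by itself. All these effects would reverse with the inlets and fade with the pumps off, just as the imine effect would. Paired vortices cannot separate them, since a confined current has to return somewhere.

I would read this, with good confidence, as transport driven by the acid and base feeds, with a real risk that the imine is not responsible. Before crediting it, I would add one control: identical feeds and amine, with droplets whose aldehyde is replaced by a similar compound that cannot form an imine. If transport largely disappears, imine-driven Marangoni flow becomes convincing. If it persists at similar speed, the switch is not needed for the motion.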